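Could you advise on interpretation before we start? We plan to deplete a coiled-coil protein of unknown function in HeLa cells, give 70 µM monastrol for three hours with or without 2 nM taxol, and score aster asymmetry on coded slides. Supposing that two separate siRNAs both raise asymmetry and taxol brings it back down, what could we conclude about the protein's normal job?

Scoring shapes by eye raises the question of observer bias, but your coded slides take care of that.

The harder issue is that you would be working backwards from an effect that may have opposite causes. Whenever too much and too little of an activity can look alike, the appearance reveals a disturbance and leaves its sign open.

Your pattern has been linked to faster plus-end growth, so you might call the protein an inhibitor. However, depleting an assembly promoter can also give asymmetric asters that taxol rescues. Nobody knows why, and results differ between labs, so check whether it applies to your protein. The second siRNA supports specificity only.

You could conclude that the protein is involved in spindle microtubule dynamics, with direction undetermined. To go further, chill cells on ice for an hour, add warm medium, and follow prometaphase spindle volume from time zero. Slower regrowth after depletion would suggest that it supports assembly. Also test whether purified protein drives or inhibits tubulin polymerisation, and assign a role if the two approaches agree. For any statement about plus-end speed, track EB3 comets in mitotic cells.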